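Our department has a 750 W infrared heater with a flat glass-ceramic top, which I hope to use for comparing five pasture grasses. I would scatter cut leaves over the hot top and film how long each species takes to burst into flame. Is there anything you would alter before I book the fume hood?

I would lift the leaves off the top. On a 500 W epiradiator, grass touching the disc ignites immediately, erasing any delay between species. There, 0.2 g samples on 2-mm wire mesh, 1 cm up and at 370–400 °C, take roughly one to four seconds. Transfer to your heater is unproven, so treat those settings as a starting point. Film about five samples each of your driest and wettest leaves, both on the top and raised. Unless contact gives repeatable delays clearly longer than loading takes, build the comparison around the mesh.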